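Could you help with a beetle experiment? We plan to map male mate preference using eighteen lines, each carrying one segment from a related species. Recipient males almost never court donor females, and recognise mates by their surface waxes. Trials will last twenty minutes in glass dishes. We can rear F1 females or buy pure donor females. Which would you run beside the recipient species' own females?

You are asking a small genetic change to register against a nearly absolute response. Such responses are often driven harder than they need to be, so the drive can drop considerably while the result stays put. Immunologists see this when a heavily decorated antigen lets one group of B cells dominate so completely that a mutation favouring dominance appears to do nothing.

Your donor female may be that antigen. If she repels males in several ways, a segment that relieves one could leave her just as neglected, and your map would omit it. Drosophila segments can be missed like this, probably through redundant cues, though in beetles it remains a suspicion.

I would rear the F1 females and pilot all three kinds, using recipient males and a few lines. The hybrids should bear the donor's waxes and attract some courtship while remaining clearly disfavoured. Males with the whole relevant donor chromosome, if available, should reverse that ranking. If these checks hold and donor females are still ignored, allocate each line equally to F1 and recipient females. Compare those two rates within the line, because carrying a segment may depress courtship generally.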